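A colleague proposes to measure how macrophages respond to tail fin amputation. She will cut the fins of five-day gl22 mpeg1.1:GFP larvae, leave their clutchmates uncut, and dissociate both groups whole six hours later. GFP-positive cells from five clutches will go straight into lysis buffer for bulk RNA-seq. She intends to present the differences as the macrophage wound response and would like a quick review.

The replication is sensible, but some cells should go onto slides before any go into lysis buffer. GFP sorts from whole larvae of this line and age are mixtures. Alongside macrophages are cells with markers of neutrophils (*mpx*), metaphocytes (*cldnh*), dendritic-like cells (*hepacam2*), NK-like cells (*eomesa*, *gata3*) and a skin/collagen population (*col1a2*). Her plan would assign all their transcripts to macrophages, and any change in their abundance after wounding could pass for regulation. The size of that distortion is uncertain, and she should measure purity in her own samples.

I recommend that she write down a pass mark, such as 95%, and run trial sorts of cut and uncut larvae. She should label the cells by HCR in situ hybridization, using one color for *mfap4* and another for the six markers above combined. Every probe needs confirming in intact larvae, and a no-probe slide will show background. The score is the proportion of cells with *mfap4* and no pooled signal. Both groups have to pass.

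If one fails, the first thing to try is a cross to a red *mfap4* reporter, followed by sorting live, red-and-green singlets. A third color to remove neutrophils is worth including where practical.

Is that sure to work? No. Whether a second reporter raises purity, and whether it sacrifices macrophage subsets, remain open questions. She must score the refined sort in the same way and examine the GFP-only fraction for macrophages it leaves behind. Once she accepts a set of gates, she should apply it to all five clutches and track the same markers in the libraries.

Single-cell sequencing with HCR confirmation is also workable, though it isn't established as superior to a refined sort. I approve the bulk experiment on condition that both groups pass. Failing that, she should go single-cell or describe the result as the response of a mixed GFP-positive population.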